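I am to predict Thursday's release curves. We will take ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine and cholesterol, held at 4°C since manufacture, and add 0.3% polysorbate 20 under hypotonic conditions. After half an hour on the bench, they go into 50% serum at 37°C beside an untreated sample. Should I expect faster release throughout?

An additive's effect can change if the mixture is frozen before use, and this is a formulation where that matters. On freezing, polysorbate 80 clumps the lipid even in sucrose, for unknown reasons. Polysorbate 20 and Brij 30 avoid that but mostly give a burst, with the crystallized remainder leaving at about half the usual pace.

Both problems require a freeze, however, and our material goes from refrigerator to bench to incubator. Nothing in that route produces freeze-induced clumps or crystals. I will predict faster release across the curve, keep the 0.3% polysorbate 20 and hypotonic dilution, and run the comparison as written.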